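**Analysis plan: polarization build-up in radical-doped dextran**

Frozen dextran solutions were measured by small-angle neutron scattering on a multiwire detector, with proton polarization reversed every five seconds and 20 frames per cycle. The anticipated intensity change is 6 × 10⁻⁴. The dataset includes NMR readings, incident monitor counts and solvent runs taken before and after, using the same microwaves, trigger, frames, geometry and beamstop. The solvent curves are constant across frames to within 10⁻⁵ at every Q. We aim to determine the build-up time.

Wire detectors sometimes add a modulation locked to the framing, which survives removal of the cycle mean and contaminates low Q. That would require subtracting a blank's time-dependent part. Here, identically cycled solvent is flat to one sixtieth of the anticipated signal, so no such correction is needed.

We will normalize to the incident monitor, average radially, and calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, subtracting the cycle mean from each frame k. We will fit Z directly with the build-up model, including polarization-dependent incoherent scattering constrained by NMR.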